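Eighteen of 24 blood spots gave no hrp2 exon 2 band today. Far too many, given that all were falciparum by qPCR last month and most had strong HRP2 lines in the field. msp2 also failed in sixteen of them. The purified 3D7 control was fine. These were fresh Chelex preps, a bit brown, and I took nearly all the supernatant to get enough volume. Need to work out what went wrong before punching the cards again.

Most likely I carried over haem and Chelex beads, both PCR inhibitors. Losing msp2 too fits, and purified 3D7 doesn't test the extraction. No need to punch yet.

1. I'll spin the extracts at full speed for three minutes and transfer only the top liquid.
2. I'll run msp2 on four failures neat, 1:5 and 1:10, with 0.4 µg/µL BSA, and separately spike 3D7 into neat extract using today's mix. Rescue or a suppressed spike means inhibition, so I'd rerun everything under the best condition.
3. If only the spike amplifies, I'll check yield by qPCR. Anything unrescued gets re-extracted by column, or with saponin and thorough PBS washes, leaving 30 µL above the beads.

The two msp2 positives are deletion candidates only if hrp2 fails again while msp1 and msp2 amplify.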